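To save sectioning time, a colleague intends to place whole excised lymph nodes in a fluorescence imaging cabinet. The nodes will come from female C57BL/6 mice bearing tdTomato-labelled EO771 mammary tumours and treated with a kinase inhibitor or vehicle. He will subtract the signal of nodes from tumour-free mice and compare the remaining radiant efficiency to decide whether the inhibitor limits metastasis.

The cabinet cannot tell which cells hold the reporter, and that undermines this plan. Follicular dendritic cells in nodes draining these tumours build up substantial tdTomato, with little regard to how much the tumour has spread. Sinus macrophages contribute as well. Subtracting tumour-free nodes removes autofluorescence but leaves all this real reporter behind, so an effective inhibitor could appear to do little. Switching to a cytometer with a CD45-negative gate would not be a dependable fix, as follicular dendritic cells lack that marker too.

He should keep the sectioning. Section scoring has not been put through a side-by-side test with either instrument, but it shows where the signal sits. He should take nodes at one primary tumour size, noting the day, then fix them and cut at least three frozen levels. CD21/35 will mark the networks, IgD the follicles and DAPI the nuclei. After setting aside network and macrophage signal, he should count intact, nucleated, tdTomato-filled cells negative for CD21/35 and base the verdict on the inhibitor on those numbers.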